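Anyone coupling a nanobody, a small binding protein, to a lipid particle would think thorough reduction a good thing, since it frees the sulfur used for attachment. But harsh reduction probably exposes two internal sulfurs as well. Nearly all the protein couples, while less of it carries the single anchor intended.

Or take gene amplification in yeast, where cutting one DNA strand on each side of a repeat array adds copies. Make both cuts highly efficient and you can gain less than with an unequal pair, perhaps because coincident breaks defeat repair. What unites these examples is a curve that rises and then comes down.

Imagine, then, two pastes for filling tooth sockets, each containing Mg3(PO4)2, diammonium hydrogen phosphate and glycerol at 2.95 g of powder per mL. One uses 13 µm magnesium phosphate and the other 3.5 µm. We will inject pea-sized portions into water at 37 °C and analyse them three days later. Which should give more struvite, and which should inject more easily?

We are again being offered a stronger version of a useful step, and strength can feed an unwanted outcome faster than a wanted one. Think of milling as the reduction, and of the rival hydrate, dittmarite, as the protein with too many anchors. Bet on surface area alone and you will overestimate the fine paste.

Analogy cannot locate the peak, so here are the facts. Both pastes convert roughly a third of their magnesium. Expect about two-fifths struvite by weight from the coarse one and next to none from the fine one. Dittmarite needs a sixth as much crystal water, and fines probably keep water out even of small portions. The fine paste is also harder to inject. So stay near 13 µm for struvite, and when you need easier flow, trade a little struvite for it by making one quarter of the Mg3(PO4)2 fine.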